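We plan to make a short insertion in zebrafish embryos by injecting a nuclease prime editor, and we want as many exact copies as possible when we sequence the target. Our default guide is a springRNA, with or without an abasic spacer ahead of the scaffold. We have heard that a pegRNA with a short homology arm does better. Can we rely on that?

The editor can copy past the insert template into the guide scaffold, so many springRNA products carry extra bases. A spacer reduces these without detectably adding exact insertions, which makes the edited reads look cleaner while yield stays flat. The arm is dependable in injected zebrafish embryos: it gives several times more exact insertions for both 3-bp and 12-bp inserts, with mRNA or ribonucleoprotein. Beyond that length, compare the guides first. For your short insert, order a pegRNA with a 13–14 nt arm, and score it by exact reads divided by all reads.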